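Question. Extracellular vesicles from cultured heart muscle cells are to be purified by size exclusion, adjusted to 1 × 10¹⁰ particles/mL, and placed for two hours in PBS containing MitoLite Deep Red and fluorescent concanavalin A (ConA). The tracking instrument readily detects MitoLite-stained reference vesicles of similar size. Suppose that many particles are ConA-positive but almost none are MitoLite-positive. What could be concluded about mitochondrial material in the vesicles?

Model answer. Poor far-red sensitivity is the obvious suspect, but the instrument detects the reference vesicles.

What remains is a negative result for one probe, obtained in the presence of another. Labels with unrelated targets can still hinder each other, so an empty channel need not mean an absent target.

ConA added with MitoLite can nearly eliminate MitoLite detection, possibly through quenching or restricted access. The supposed result could thus arise even with a substantial stainable population, and concluding that mitochondrial material is absent would be unjustified.

The dyes should be applied sequentially. Incubate 10 µL of vesicles with 1 µL of MitoLite in the dark, provisionally for an hour, then add 1 µL of ConA without washing for a second hour. Compare each channel's positive fraction with a matched single stain. If MitoLite alone reveals a population that the simultaneous stain lacks, the original negative came from the staining procedure.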